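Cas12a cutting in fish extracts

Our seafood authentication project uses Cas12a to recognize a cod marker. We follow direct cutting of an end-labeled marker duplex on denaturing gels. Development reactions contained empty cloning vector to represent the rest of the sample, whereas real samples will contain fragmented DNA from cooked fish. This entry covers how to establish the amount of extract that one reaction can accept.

Do not carry over the mass limit found with vector. With SpCas9, sheared genomic DNA can cut the yield severalfold relative to equal plasmid while barely changing the fast rate, and can silence PAM-relaxed variants. Whether Cas12a behaves likewise needs testing.

1. Run equimolar enzyme and marker to their endpoint, to learn how much enzyme is active.
2. Prepare separate vector and fish DNA series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, since each may have its own limit. Use fish lacking the marker.
3. Add enzyme last, so the marker gets no head start.
4. Sample from seconds to two hours to catch early plateaus. Dilute the background first if no product forms.
5. Fit the uncorrected fraction cleaved to Y = A(1 − exp(−kt)), adding a second exponential if it is resolved. Let A float, because rescaling conceals lost yield. Flat traces give only detection limits.
6. Accept the highest fish DNA dose with adequate A and k.
7. Verify with another guide and an inactive-enzyme gel shift, where reduced marker binding suggests sequestration.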